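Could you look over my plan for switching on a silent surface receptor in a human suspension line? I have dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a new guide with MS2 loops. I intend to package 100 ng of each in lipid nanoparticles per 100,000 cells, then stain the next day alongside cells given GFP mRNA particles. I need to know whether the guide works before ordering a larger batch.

Settle the MPH dose first. In excess, MPH can activate a promoter without a targeting guide, so your mixture could make a useless guide look good. GFP particles contain no MPH and would miss this.

Start near 0.8 : 0.00625 : 1 by mass, which for your wells is 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide.

1. Package the RNAs separately. Fix dCas9-VP64 and guide, and vary MPH from 100 ng to 0.1 ng, plus zero.
2. At each dose, run a targeting guide, validated if possible, beside a scrambled MS2-loop guide. Include untreated cells.
3. Subtract the scrambled percentage of positive cells from the targeting percentage. Take the lowest dose that nearly maximises the difference while scrambled wells stay close to untreated.
4. Co-encapsulate at that ratio, titrate the total dose and repeat the scrambled comparison. If background climbs, lower MPH first and test it alone.

The starting ratio has limited evidence behind it, so let your titration decide. Order more guide once it clearly beats its matched control.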